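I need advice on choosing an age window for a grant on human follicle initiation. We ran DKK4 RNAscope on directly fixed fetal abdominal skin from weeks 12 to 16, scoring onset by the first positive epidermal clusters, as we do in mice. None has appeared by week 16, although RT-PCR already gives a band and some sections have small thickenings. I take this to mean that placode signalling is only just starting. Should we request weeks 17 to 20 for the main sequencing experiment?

Restain your existing series for EDAR, FGF20 or SHH, and choose the window from those results. Trunk placodes appear around weeks 13 to 14, so moving later would probably miss the first wave.

DKK4 cannot date onset in your samples. Unlike mouse placodes, uncultured human fetal placodes show essentially no DKK4 staining while expressing other WNT targets. A few transcripts can produce your PCR band, so it does not imply that visible expression is about to begin.

1. Use sections adjacent to those already scored. Signal from the replacement markers identifies placodes and confirms preserved RNA. Use a housekeeping probe to check younger samples that lack placodes.
2. Find the earliest age with positive clusters, and request specimens on either side of it. Weeks 12 to 15 are a reasonable provisional window. Keep the body site constant and the tissue uncultured.
3. Screen any further onset markers in human data, looking at raw counts and positive fractions. Take forward genes for which average log2 fold change × (placode fraction positive / interfollicular epidermis fraction positive) exceeds 1.5. Avoid dating onset with SOX2, which misses the earliest human dermal condensates.
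4. Before citing the DKK4 blanks, validate that probe. Incubate fresh human skin on filters in DMEM plus 5% fetal bovine serum at 37°C, adding either vehicle or 250 ng/mL WNT3A with 500 ng/mL RSPO2. Fix after about 20 hours.
5. Assemble a preliminary figure using the appropriate probe for each species. Mouse embryonic skin should be strong, native human skin blank, vehicle explants faint and stimulated explants clearly brighter. If the last group is blank, investigate the probe and stimulation.

If those controls behave, write that DKK4 is below detection in confirmed placodes. Published support is slim, and trace or short-lived expression remains possible. When the sequencing arrives, do not require DKK4 to label the placode cluster.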